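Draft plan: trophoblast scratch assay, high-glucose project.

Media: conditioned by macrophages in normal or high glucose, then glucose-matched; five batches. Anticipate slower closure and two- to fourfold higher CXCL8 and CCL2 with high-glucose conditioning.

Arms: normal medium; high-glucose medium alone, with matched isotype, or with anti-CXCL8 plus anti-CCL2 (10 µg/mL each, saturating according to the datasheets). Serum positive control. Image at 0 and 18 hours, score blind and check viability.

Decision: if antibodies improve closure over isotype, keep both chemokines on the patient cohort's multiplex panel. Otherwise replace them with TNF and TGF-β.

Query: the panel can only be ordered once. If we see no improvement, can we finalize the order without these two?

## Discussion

The order depends on whether these chemokines matter in patients, while the assay records whether blocking both speeds closure. For a negative result to count, I need to believe that blockade would restore closure if their excess were harmful.

Glucose matching deals with carried-over sugar, the isotype covers nonspecific antibody effects, and blind scoring and viability checks cover bias and cell death. Could the antibodies be overwhelmed? Macrophages can secrete a great deal of CXCL8, but 10 µg/mL provides about 130 nM of binding sites, against roughly 12 nM for even 100 ng/mL of chemokine. That seems a smaller concern.

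Thorough neutralisation raises a different problem, though. The hypothesis concerns a two- to fourfold excess, yet saturating antibody would push both chemokines below normal, also capturing what the trophoblasts secrete themselves. Both can support trophoblast migration, and chemokine responses are often bell-shaped. Closure could therefore be poor with too much, best at normal levels and poor again with almost none. The antibody and isotype wells would then look alike even if the excess caused the whole defect. Serum would still work, viability would be fine, and no arm tests blockade in normal medium, so nothing would expose this. I cannot say these cells will behave that way, but it is plausible enough to undermine an irreversible decision.

I would add two comparisons before ordering. One is normal conditioned medium with antibodies versus isotype, where slower closure would show that blockade removes something the cells need. The other is normal conditioned medium supplemented with both chemokines to the measured high-glucose concentrations, which asks directly whether the excess slows closure.

So no, I would not drop them on absent rescue alone. Replacement becomes reasonable if neither added comparison shows an effect. If the order cannot wait, keep both.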